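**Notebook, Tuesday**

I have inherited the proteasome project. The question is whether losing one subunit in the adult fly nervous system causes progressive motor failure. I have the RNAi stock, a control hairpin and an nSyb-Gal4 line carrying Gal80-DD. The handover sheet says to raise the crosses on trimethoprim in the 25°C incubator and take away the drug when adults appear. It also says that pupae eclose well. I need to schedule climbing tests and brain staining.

What I need most is a fly that starts adulthood healthy, and eclosion only tells me it survived. At 25°C, drug-stabilized Gal80-DD only partly restrains this driver, so I could spend months studying damage done to larvae.

I'll book the 18°C incubator and allow three weeks. Both crosses will stay there on 1 mM trimethoprim (0.29 g/L) through pupation. I need the cold and the drug together, because either alone leaks. Fresh adults will go onto plain food at 25°C.

How will I know it worked? Climbing must match controls on day 1. I'll test five cohorts of 10–15 males per genotype then, and weekly afterward. I'll also stain for ubiquitinated aggregates in larvae from both temperatures, with and without drug, and in new and aged adults. Reporter staining on days 1 and 7 can show induction, but a blank reporter cannot rule out harmful RNAi.

This approach has had little testing across hairpins, so I'll pilot ours. Even if it passes, I won't claim that early knockdown was zero.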